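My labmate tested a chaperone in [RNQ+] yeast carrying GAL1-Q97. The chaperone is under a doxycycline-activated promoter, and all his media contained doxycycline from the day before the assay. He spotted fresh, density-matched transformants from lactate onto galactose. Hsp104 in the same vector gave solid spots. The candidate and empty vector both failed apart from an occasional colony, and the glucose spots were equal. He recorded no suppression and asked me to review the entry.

Accept his negative result. Direct spotting can hide rescue when galactose turns on the suppressor and Q97 together, since aggregation outruns protection. That is when an overnight galactose preculture helps. Here doxycycline had switched on the chaperone construct a day earlier, so there was no such race, and the solid Hsp104 spots show that the assay detects rescue. The occasional colonies occur with empty vector too and can reasonably be treated as escapers. The entry should stand as no detectable suppression under these conditions.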